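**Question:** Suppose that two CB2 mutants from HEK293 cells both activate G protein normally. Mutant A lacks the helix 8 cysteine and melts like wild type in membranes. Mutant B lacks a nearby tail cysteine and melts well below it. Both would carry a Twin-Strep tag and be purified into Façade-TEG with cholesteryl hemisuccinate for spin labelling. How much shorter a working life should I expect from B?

**Best answer:** Gross misfolding is the obvious fear with cysteine mutants, but normal G protein activation argues against it. Your question does assume, though, that an order established in one medium survives transfer to another. Stability belongs to a protein together with its surroundings. Exchange those, and different interactions may limit its lifetime, changing even the sign of a difference.

You are exchanging bilayer for micelle, and B may well outlast A. The helix 8 cysteine of CB2 carries palmitate, and its replacement can go unnoticed in membranes while leaving purified receptor as unstable as the unmodified bacterial protein. Perhaps the lipid holds the tail against the micelle, although mutation cannot distinguish losing it from changing the side chain. A mutant like B can be nearly as durable as wild type once purified, so you risk abandoning your better construct.

No conversion factor will give you the lifetime, so measure it in the labelling detergent. Purify A, B and wild type with matched ligand and cholesteryl hemisuccinate. Hold them near 40 °C, chill aliquots at intervals, and divide each background-subtracted activity by its starting value. Confirm the acylation site in your own material by tandem mass spectrometry, leaving out reduction and alkylation and searching for a 238.23 Da addition. If the two rankings conflict, follow the detergent one.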